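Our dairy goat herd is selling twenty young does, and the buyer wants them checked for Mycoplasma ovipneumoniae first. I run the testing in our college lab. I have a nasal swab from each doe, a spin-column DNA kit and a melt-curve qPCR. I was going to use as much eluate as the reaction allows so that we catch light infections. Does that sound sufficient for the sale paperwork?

More eluate could hide infections, because inhibitors can survive the column. Test each doe's DNA at full strength and at 1:10, accepting a correct melt peak in either. In sheep, dilution can multiply nasal detections severalfold. Goats may differ, so check: if diluted wells come up about 3.3 cycles later and add no positives, full strength is better.

For the sale, obtain nasopharyngeal swabs. In sheep they carry more target, less background DNA and less inhibition, whereas nasal swabs can miss most carriers despite dilution. Nasal negatives cannot establish freedom from infection.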